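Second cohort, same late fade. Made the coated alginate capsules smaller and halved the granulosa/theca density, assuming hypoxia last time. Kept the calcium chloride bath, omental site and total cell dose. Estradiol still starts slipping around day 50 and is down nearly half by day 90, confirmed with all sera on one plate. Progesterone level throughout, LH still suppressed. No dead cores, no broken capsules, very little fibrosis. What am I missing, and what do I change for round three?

I'd suspect the calcium bath and try strontium chloride. Coated, calcium-gelled omental capsules can lose estradiol output late while progesterone holds, possibly because the gel calcifies. Some calcium implants keep working, for unknown reasons, so check yours with von Kossa on undecalcified sections.

Unchanged timing and healthy cores argue against hypoxia. Luteinization is possible, though less likely with flat progesterone. So is too little stimulation, since suppressed LH can leave theca cells supplying too little androgen, and FSH may be low too.

For round three, keep size and density fixed and compare calcium with strontium, piloting its concentration for integrity, viability and secretion. Include intact animals and empty capsules for each crosslinker. Measure estradiol weekly through day 90, since LH can miss the fade, and retrieve some capsules around days 40 and 65. Mineral and falling estradiol with calcium alone would implicate the gel.

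If both groups fade or progesterone rises, incubate late explants and fresh capsules for 48 hours with no addition, LH, FSH, or about 100 nM androstenedione with and without FSH. Measure estradiol per viable cell. Rescue by androstenedione indicates a substrate shortage, and a need for FSH indicates inadequate drive. Poor output despite both supports lost granulosa function. With only fixed grafts, stain for aromatase and CYP17A1.

For luteinization, use minimally cultured granulosa cells from immature donors without hCG exposure, and try adding bone marrow stromal cells, which may support estradiol output. If androgen rescues but LH doesn't, improve the theca preparation. If gonadotropins rescue, you may be seeing normal feedback, so check uterine weights before changing anything else.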